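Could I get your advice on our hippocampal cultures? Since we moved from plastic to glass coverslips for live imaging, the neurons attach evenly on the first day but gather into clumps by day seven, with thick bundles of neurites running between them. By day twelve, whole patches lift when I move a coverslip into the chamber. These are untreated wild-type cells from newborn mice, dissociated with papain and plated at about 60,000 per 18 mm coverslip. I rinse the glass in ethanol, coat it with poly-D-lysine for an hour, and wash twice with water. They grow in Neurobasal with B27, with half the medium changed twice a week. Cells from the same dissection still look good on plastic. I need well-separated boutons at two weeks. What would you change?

I'd change how you clean and coat the glass. Even attachment followed by clumping, bundling and lifting is typical of weak adhesion, and the healthy cells on plastic suggest your dissection and medium are fine. An ethanol rinse often leaves residues that keep polylysine from holding for two weeks.

Soak the coverslips overnight in concentrated nitric acid in a fume hood, keeping it well away from ethanol, or use 1 M HCl at 50 to 60°C for at least four hours. Wash thoroughly in several changes of ultrapure water, then dry and sterilize. Coat overnight with high molecular weight poly-D-lysine at 0.1 mg/ml in 0.1 M borate buffer, pH 8.5, going up to 0.5 to 1 mg/ml if needed. Wash three or four times, since free polylysine is toxic, and leave them in medium until plating. Borosilicate German glass is a dependable choice, and plasma cleaning just before coating is a quicker alternative to acid.

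Your density is reasonable, so keep it for the first comparison. Once adhesion is fixed, try 30,000 to 40,000 per coverslip for better separated boutons. Sparser cultures may need conditioned medium or a glial feeder. Postnatal preps also carry plenty of glia, so if a thick sheet forms and peels, add 1 to 2 µM AraC around day three or four. Feed gently down the wall, and keep coverslips wet and level during transfer.

On the next dissection, compare your current method with acid-washed glass coated overnight, with and without a second coat of laminin at 5 to 10 µg/ml. You should see the difference by day seven. If they still clump, try another glass lot and fresh polylysine, then polyethyleneimine or an astrocyte layer. Polymer-bottom imaging dishes are a good fallback if your stage accepts them, and they avoid the transfer altogether.

If you image a transfected reporter, sparse labeling with calcium phosphate around day seven will give you distinct boutons even in a fairly dense culture.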